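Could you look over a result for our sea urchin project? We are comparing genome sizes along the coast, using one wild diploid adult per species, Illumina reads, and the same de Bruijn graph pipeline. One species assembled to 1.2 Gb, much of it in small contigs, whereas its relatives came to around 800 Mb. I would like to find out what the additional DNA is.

First establish that the animal has it. Highly heterozygous genomes can break into redundant fragments during assembly, gaining around 50% even as genuine sequence goes missing.

Get haploid size and heterozygosity from the unassembled reads' k-mer spectrum. Then align those reads to your contigs, drop duplicates, call SNPs, and divide by length. Expected depth is sequenced bases divided by haploid size. If depth and heterozygosity both fall short, you are probably counting alleles twice. Where both overshoot, suspect merged copies. Rerun with slightly different k-mer settings, which can change everything, and recheck before comparing species.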